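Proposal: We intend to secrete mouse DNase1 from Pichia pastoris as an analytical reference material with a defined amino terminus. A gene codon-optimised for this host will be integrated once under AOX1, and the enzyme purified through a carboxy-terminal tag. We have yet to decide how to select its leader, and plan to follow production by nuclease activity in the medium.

Review: Mammalian codon usage would ordinarily prompt concern, but the optimised gene addresses it. What remains open is the choice of an accessory that must assist production and then disappear. Each piece added to such an accessory brings another chance of loss or incomplete removal, whether or not the product needs its help.

The α-factor pro region is such a piece. For superfolder GFP, it mainly rescues posttranslational entry into the endoplasmic reticulum, a service that the cotranslational Ost1 signal makes superfluous. Keeping both speeds export and works in Pichia, but can lower yield through Vps10 in wild-type baker's yeast. For mouse DNase1 in Pichia, the complete α-factor leader can give more protein than Ost1 alone while being incompletely cleaved. Selecting on activity could therefore deliver a reference material with the wrong ends.

Because laboratories disagree on rankings from protein to protein, test Ost1 alone, Ost1 plus the pro region, and the complete leader together. Measure yield by immunoblotting cells and medium, and establish each product's amino terminus by mass spectrometry. Direct Ost1 fusions tend to be cleaner. If that holds here, accept a somewhat lower yield to obtain the defined terminus.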